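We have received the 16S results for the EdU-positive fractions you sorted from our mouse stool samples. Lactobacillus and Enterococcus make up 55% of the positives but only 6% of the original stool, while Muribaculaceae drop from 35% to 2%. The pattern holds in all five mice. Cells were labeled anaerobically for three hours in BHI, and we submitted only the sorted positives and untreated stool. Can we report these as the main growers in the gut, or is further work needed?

Not yet. What you can report is that these taxa dominated the EdU-positive fraction after three hours in BHI. The likeliest explanation is selection by the medium, since Lactobacillus and Enterococcus grow quickly in rich broth while Muribaculaceae grow poorly. Agreement across five mice doesn't exclude this, because all five shared the same bias.

Taxa also differ in their ability to take up and incorporate EdU, so an unlabeled cell may still be growing. In addition, your untreated stool skipped fixation, clicking and sorting, each of which can alter the profile.

The quickest check is to sequence any leftover incubated, fixed material, before and after clicking. A shift already present before clicking points to the incubation or fixation, while one appearing afterward points to processing losses. If the shift is confined to the positives, it reflects selective replication or labeling.

For the next run, split fresh stool between BHI and a pre-reduced 1:1 mix of BHI and fecal supernatant, and label for three hours, since shorter incubations weaken the signal. Diluted supernatant alone is likely to give almost no positives, while the mix should label about as well as broth. Collect a time-zero sample, positives, negatives and an all-cells sort, with a no-EdU control and a sheath blank. A Muribaculaceae isolate would tell you whether at least one member labels while growing.

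Even the mix only shows replication potential in that medium. To claim growth in the gut itself, add independent evidence, such as peak-to-trough ratios from shotgun sequencing of the untreated stool, which you may already have in the freezer.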